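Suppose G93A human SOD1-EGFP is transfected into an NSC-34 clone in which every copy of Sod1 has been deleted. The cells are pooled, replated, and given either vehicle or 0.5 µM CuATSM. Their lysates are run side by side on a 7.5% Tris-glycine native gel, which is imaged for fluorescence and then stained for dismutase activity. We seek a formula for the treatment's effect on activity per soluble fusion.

Start with an amount n of fusion in a lane. At loadings where both responses are linear, its fluorescence is F = pn and its background-subtracted clearing is C = q(sn + h). Here p and q are detection constants, s is activity per fusion, and h is any host activity at the same position.

In mouse cells that retain their own SOD1, h matters because that enzyme travels too close to SOD1-EGFP on this gel. One would then change the tag to tdTomato. This clone has no Sod1 gene, so h = 0 and EGFP serves perfectly well.

Division now eliminates n, giving C/F = (q/p)s. Lanes on one gel share the detection constants, so:

s(treated)/s(vehicle) = (C/F)(treated)/(C/F)(vehicle).

Accordingly, align the images, measure both signals over the same fusion species in each lane, and take this ratio of ratios. A value above one means that treatment increased activity per soluble fusion. Since s depends on copper occupancy, such an increase need not reflect any change in intrinsic catalysis.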